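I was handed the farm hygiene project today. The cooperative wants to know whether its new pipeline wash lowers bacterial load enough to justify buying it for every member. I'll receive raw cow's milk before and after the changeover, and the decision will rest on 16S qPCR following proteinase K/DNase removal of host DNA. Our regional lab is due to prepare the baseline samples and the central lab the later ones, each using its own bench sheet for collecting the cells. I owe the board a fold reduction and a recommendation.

My fold reduction will be (1 + E)^ΔCt, with E the amplification efficiency, so anything that shifts Ct between labs goes straight into the purchasing decision. I first need to see when each sheet adds EDTA.

If one lab spins plain milk, it gets a casein clot, and a short EDTA treatment then won't make up for it, however adequate the arithmetic looks. I'd expect its Cts to run about 1.6–2 cycles later. If that is the central lab, a useless wash could appear to cut bacteria by around 70 percent. The reverse arrangement could hide a real benefit.

I'll give both labs the same instruction: add 3 mL of 0.5 M EDTA (pH 8.0) plus 2 mL TE to 45 mL milk, mix, and only then spin at 13,000 × g for 20 minutes at 4 °C. They should record any clotting.

The offset is too thinly supported to use as a correction factor. Before sampling starts, I'll send both labs replicate aliquots of one milk and check agreement, including blanks and template dilutions.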